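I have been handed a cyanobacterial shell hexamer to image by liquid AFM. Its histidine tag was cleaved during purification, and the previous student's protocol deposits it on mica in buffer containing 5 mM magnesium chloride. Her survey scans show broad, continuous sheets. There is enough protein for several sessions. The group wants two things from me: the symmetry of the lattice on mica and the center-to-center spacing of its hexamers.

Does the missing tag matter? It would if I had to report three-dimensional shape. An untagged protein brought down with magnesium lies directly against the mica, and that adhesion can probably flatten a sheet that would otherwise bend. For such a question I would ask for uncleaved protein and deposit it near pH 6.5 without divalent cations, so that the charged tag served as a flexible tether.

But both requested measurements concern packing in the plane of the mica. A flat, firmly held sheet suits them well, whereas curved patches might not show individual hexamers at all. I will use the existing protocol.

I will cleave fresh mica, deposit the protein in the magnesium buffer, and rescan until ordered areas appear. Then I will take small scans at low force with a laterally calibrated scanner, comparing upward and downward scans to check for drift. The Fourier transform will give me the symmetry. For spacing, I will measure along rows of hexamers and divide each length by the number of intervals, repeating this on several sheets.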